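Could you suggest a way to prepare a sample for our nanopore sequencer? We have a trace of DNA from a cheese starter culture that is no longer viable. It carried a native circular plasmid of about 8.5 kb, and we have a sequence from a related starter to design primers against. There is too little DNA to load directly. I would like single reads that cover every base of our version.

Point two nonoverlapping primers toward each other in unique sequence, their 5′ ends about 130 bp apart, and amplify with PrimeSTAR GXL. Despite competition from the tiny amplicon, expect useful amounts of a product running right around the plasmid and through those 130 bp again. Cut out that long band for your nanopore library.

Every full-length read holds both primer sites twice. Discard the terminal copies, which came from your oligos, and build the consensus from the internal ones. Adjacent outward primers would yield slightly more DNA but leave you blind wherever they bind.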